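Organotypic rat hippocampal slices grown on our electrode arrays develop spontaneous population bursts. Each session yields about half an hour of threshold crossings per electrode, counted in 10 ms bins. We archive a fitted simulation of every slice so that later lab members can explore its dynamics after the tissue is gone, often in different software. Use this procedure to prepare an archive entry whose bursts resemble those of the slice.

1. Fit a coupled generalized linear model with mean count λ = λmax/(1 + exp(−H))^γ, leaving λmax and γ free. H combines the bias and filtered input spikes, less adaptation. The ceiling allows a sustained active state, whereas exponential models mostly fail to burst.
2. Make the counts negative-binomial, and set the shape r beforehand to five times the median electrode's mean count. Confirm that this lies near the boundary between quiet and burst counts. Variance, λ + λ²/r, is then twice the mean at that boundary and much greater within bursts.
3. Substitute adaptation for self-history filters. Update c ← c(1 − dt/τ) + S·dt/τ, with S the count and dt 10 ms, and fit about five timescales and gains for the whole array. This gives the network its recovery period.
4. Judge the fit by letting it feed on its own spikes. Check how long and large bursts are, how far apart they fall and which electrodes lead, because accurate one-step prediction does not guarantee any bursting.
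5. Above all, archive the sampler with the parameters. Specify an independent draw of g from Gamma(shape r, scale 1/r) per electrode and bin, followed by Poisson(gλ). This is exactly negative-binomial, and it retains the stretches of empty bins that appear to shut bursts down, even with adaptation present. The occasional huge counts matter little, since the rate is already near its ceiling.
6. Put two separate warnings in the entry. Running these parameters with ordinary Poisson counts is expected to keep bursts common and prolong them, because the active state becomes harder to leave. Re-estimating the parameters under Poisson is expected to make bursts very rare, because the couplings seemingly stop supporting that state.
7. Attach burst statistics from both samplers, using the same parameters. This guidance rests on one cortical culture preparation, and the size of the effect in slices is unknown. It may be small if adaptation ends bursts unaided or λ remains well under r throughout.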